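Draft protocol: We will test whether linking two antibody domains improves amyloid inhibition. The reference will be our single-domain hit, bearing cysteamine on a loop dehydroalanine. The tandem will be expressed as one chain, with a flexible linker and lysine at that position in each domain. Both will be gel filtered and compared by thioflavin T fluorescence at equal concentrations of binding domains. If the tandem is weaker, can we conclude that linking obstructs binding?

Comments: Most readers will ask about counting two sites per molecule, but dosing by domain already handles that. The harder issue is that test and reference acquire their key residue by different means. When preparation changes along with the variable under study, anything peculiar to the preparation gets charged to that variable.

The reference contains D and L epimers at the modified site, and the tandem contains only L. The reference might owe its strength to the D form or to a loop rearranged during modification, neither of which is proven. The tandem could thus be weaker with a perfectly good linker, and you would abandon a useful format.

A cysteamine adduct's advantage cannot be assumed for encoded lysine, which can lack it even after the same treatment. With evidence from only one site, you need to settle this for your own antibody.

1. Compare four monomers in one dilution series: parent, adduct, lysine mutant, and lysine mutant carried through the chemistry.
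2. Fit unseeded kinetics, and measure elongation separately with about 30% preformed seeds, to see whether adduct and mutant inhibit the same steps.
3. Judge the linker by comparing the lysine tandem with the lysine monomer, provided that monomer is active.
4. If lysine falls short of the adduct, build the tandem from cysteine precursors, confirm modification of both sites by LC-MS, and assay it against the modified monomer.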